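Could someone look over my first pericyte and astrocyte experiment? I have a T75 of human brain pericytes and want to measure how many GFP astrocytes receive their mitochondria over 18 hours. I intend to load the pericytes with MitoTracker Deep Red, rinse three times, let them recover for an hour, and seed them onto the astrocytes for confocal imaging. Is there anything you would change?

Yes, turn that hour into a day. Pericytes continue losing dye after the rinses, and astrocytes collect it in their own mitochondria, which inflates your count.

Load the attached cells the day before, using 100 nM in 10 mL complete medium for 20 minutes at 37°C. Give them a good PBS rinse and five 10 mL medium washes. Then return the flask to the incubator with 12 mL fresh medium, ideally for 24 hours and never less than overnight. Next day, remove the medium, rinse, trypsinize, neutralize and spin down. After two 10 mL pellet washes, seed at 1:1.

This timing has only narrow support, so always include astrocytes that spend the same 18 hours below stained pericytes in a 0.4 µm insert. Subtract the positive percentage you get with unstained pericytes. You want roughly zero, with no rise in median brightness.

In your stacks, distinct red organelles are encouraging, whereas a uniformly red network points to free dye. Since waiting cannot stop dye crossing cell contacts, back up your main result with genetically labeled mitochondria.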